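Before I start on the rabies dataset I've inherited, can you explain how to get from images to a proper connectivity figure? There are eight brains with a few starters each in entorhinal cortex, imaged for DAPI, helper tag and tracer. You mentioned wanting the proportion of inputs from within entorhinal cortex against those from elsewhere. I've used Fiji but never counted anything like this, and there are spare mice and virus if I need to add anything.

Count inputs by region, subtract local background, and plot the percentage inside entorhinal cortex. Leaky TVA lets rabies infect nearby tag-negative cells directly, and with few starters these can rival the real local inputs.

- Unless controls exist, inject about four Cre-negative mice now (assuming a Cre-dependent helper), matching batches, doses, coordinates and survival time. They should lack distant labelling. Two mice with G omitted are a useful extra.
- Align sections to the Allen atlas using DAPI and ABBA, a Fiji plugin.
- Mark somata manually with Cell Counter or QuPath, scoring double-positive cells as starters and tracer-only cells as apparent inputs. Check every section near the injection, sample regions and controls equally, and decide beforehand where contralateral entorhinal cells belong.
- Subtract the mean control count from entorhinal inputs, then divide by corrected total inputs. Repeat with the highest control count, claiming only what survives. Keep brains that don't exceed it, marked as locally indistinguishable from background.
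- Plot raw and corrected points per mouse, alongside controls, a regional breakdown and starter counts. Flag brains with starters outside entorhinal cortex.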